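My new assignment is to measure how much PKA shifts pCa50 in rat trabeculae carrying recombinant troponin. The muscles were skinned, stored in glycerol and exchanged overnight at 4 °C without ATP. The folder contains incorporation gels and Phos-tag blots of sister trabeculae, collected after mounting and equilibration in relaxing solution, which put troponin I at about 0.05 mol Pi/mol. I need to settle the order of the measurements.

I will record each trabecula's baseline directly after mounting and equilibration, then add PKA and repeat the curve at the same sarcomere length. The shift is pCa50 after PKA minus pCa50 before it, calculated within each muscle.

An exchanged preparation is not always ready this soon. When freshly skinned muscle spends the night with ATP, retained kinases can apparently phosphorylate the new troponin I, adding to whatever remains on the native protein. That background can conceal a PKA response, and it calls for lambda phosphatase just before measuring.

Here, though, the sister muscles were sampled at the very stage when my baseline begins, and they are already below the working target of 0.1 mol Pi/mol. There is almost nothing to remove from troponin I. A phosphatase step would needlessly strip myosin-binding protein C, troponin T and the regulatory light chain.

I will follow the ordinary protocol, include a time-matched muscle without PKA to track drift, and blot the preparations afterward to confirm that the kinase worked.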